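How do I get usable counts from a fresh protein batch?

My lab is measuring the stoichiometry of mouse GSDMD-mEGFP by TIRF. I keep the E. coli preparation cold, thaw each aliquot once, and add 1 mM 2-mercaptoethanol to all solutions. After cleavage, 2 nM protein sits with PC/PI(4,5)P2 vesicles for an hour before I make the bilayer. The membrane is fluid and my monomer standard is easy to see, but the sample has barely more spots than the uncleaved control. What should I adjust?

Most people would add more protein or switch to fresh TCEP. Going to 20 nM produces larger assemblies, which changes your answer. TCEP, like DTT and mercaptoethanol, can itself suppress membrane binding when used at 1 mM with so little protein.

Instead, stay at 2 nM and use neutral HEPES saline with no reducing agent. Each protein or caspase stock adds its reductant concentration divided by its fold dilution, so buffer-exchange where necessary. Nobody has defined a safe residual level.

Run your old buffer and the uncleaved control beside the new condition. The evidence across labs is mixed, making this check worthwhile. Judge recovery by spots per square micrometer, adjusted for dilution after incubation. Once density is settled, fit Gaussians at multiples of your standard's brightness and account for nonfluorescent mEGFP.

Finally, do not assume that bacterial GSDMD has bare cysteines needing protection, because Cys192 can arrive S-acylated. After N-ethylmaleimide blocking, hydroxylamine treatment and thiol capture, look for an immunoblot band that weakens without hydroxylamine and in C192A.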